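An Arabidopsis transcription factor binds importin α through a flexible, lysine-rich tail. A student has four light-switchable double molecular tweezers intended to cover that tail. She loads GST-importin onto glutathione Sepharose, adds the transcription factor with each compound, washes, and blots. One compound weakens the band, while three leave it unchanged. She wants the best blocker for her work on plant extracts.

**Can she discard the three?**

No. Such tweezers can stick to glutathione Sepharose, which may deplete them or tether prey to beads. The blot could simply favour the least sticky compound. She should incubate bait-free beads with prey and each tweezer. Lasting yellow colour or extra retained prey invalidates that pull-down.

**What should she measure instead?**

She should measure fluorescence anisotropy in solution. She preincubates 50 nM Cy5-labelled tail peptide with 20 µM of each compound, then titrates importin to saturation, holding peptide and compound constant. Compound goes first because it may fail to displace a tight complex. A solvent-only titration provides the reference, and fixed timing keeps runs comparable.

**How does she choose?**

She fits each curve to a quadratic binding equation and divides apparent KD with compound by KD without. The largest reproducible ratio wins, with unresolved compounds tied. Tweezers can quench the label, so she also checks total intensity and free dye. Evidence comes from one protein pair, so she should repeat the bead check for every compound.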